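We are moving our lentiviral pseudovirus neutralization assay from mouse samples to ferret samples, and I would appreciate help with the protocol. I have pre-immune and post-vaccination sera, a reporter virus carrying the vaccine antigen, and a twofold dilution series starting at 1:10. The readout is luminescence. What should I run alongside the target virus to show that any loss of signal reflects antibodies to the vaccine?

Most people would add a VSV-G pseudotype and reject any serum that inhibits it. That is reasonable for your mice, but ferret serum can block VSV-G nonspecifically, and the activity can survive both receptor-destroying enzyme and an hour at 56°C. You could end up discarding valid titers or repeating a serum treatment that was done correctly. I suggest this plan.

1. Obtain particles bearing RdPro, a modified feline RD114 envelope, on the same backbone as your target. Make this your first choice for ferrets, and keep VSV-G as a comparator.
2. Before the main run, titrate several immune and pre-immune sera against all three viruses. Match the final assay's cells and serum treatment. Run the entire series, paying most attention to 1:10, and include background wells and no-serum replicates.
3. Express each virus's infectivity separately as 100 × (signal with serum − background) / (signal without serum − background).
4. Choose a control that holds near 100% and shows no trend with serum concentration. Let the spread of the no-serum replicates define how near is acceptable.
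5. Interpret any drops. A fall in VSV-G with level RdPro, when pre-immune serum leaves the target alone, probably concerns only VSV-G and does not undermine your titer. A fall in both controls calls for checks on cell viability and general inhibition. Pre-immune activity against the target suggests leftover inhibitors or previous exposure.
6. Now write the expected curves and acceptance limits into the protocol. Check them again if you change supplier or treatment, and test both envelopes for any new species.

If you can get only VSV-G and it is inhibited, do not divide by it. Use no-serum wells as the reference and matched pre-immune sera as your evidence of specificity.

This advice rests on sparse observations, so I cannot say how strong or common the effect will be. Your pilot will show that for your sera and confirm whether RdPro is spared.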